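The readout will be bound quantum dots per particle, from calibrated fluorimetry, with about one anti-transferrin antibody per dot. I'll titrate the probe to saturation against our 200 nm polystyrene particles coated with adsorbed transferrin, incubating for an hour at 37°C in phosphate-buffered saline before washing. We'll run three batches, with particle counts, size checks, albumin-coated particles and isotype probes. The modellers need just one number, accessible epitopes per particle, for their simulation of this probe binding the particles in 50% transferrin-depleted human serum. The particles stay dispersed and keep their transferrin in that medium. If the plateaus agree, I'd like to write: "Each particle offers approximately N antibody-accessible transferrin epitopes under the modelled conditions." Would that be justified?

Let's start with what the plateau counts. With about one antibody per dot and calibrated fluorescence, you get a reasonable count of bound probes. The dot's coating could stick to polystyrene or protein, but the albumin particles and isotype probes would show that. Particle counts cover losses during washing, and size checks cover clumping.

The dot is also bulky. A 200 nm particle has about 125,000 nm² of surface, enough for a few thousand transferrins but only a few hundred probes around 20 to 30 nm across. So crowding could set the plateau, and one antibody might occupy two epitopes. That would spoil an absolute epitope count, but the modellers are simulating this same probe, so its binding capacity is what they need.

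Then there's the saline. It keeps everything stable, but it also leaves the surface free of other proteins, whereas the simulation is in 50% serum. Depleting transferrin removes the soluble competitor, and you know the particles stay dispersed and keep their coating. Does that make the two media equivalent? Well, the serum still contains roughly 30 to 35 mg/mL of other proteins. Those can fill gaps on the polystyrene and settle over the adsorbed layer. Every transferrin could remain attached while many of its epitopes become unreachable.

Could the crowding rescue us, since there may be epitopes to spare? It might if masking were light and evenly scattered, because each probe could find a neighbouring site. But if masking is extensive or patchy, or adsorption has already left few epitopes facing outwards, the plateau would fall. We can't tell which applies, and three batches agreeing in saline wouldn't tell us either. The saline number is probably an upper estimate, and any error goes straight into the one parameter you're supplying.

So I wouldn't write "under the modelled conditions" from this experiment. Pre-incubate the particles in the 50% transferrin-depleted serum at 37°C, then run the titration in that medium with your existing controls. Give the modellers that plateau, described as approximately N sites per particle accessible to this probe in 50% transferrin-depleted serum.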